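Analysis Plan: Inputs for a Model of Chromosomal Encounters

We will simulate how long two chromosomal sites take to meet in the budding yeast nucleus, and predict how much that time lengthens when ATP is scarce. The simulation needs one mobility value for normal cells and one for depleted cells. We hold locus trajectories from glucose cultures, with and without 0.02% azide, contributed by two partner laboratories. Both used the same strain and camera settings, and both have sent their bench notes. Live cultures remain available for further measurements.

First, we will use the bench notes to label every azide dataset as either direct addition or addition after a sugar-free wash, and we will never pool the two. Direct addition can remove most of a locus's mobility, whereas washed cells lose roughly a third. Because encounter time in a simple diffusion model scales inversely with mobility, this choice alone could change our prediction about threefold. Directly dosed cells acidify more, so their slowing may largely reflect pH.

Second, we will run both deliveries side by side on a split culture. For the washed arm, log-phase cells will receive five sugar-free washes with spins of one to two minutes, followed by 2% glucose medium containing 0.02% azide. Both arms will be measured at 30 minutes, alongside untreated, starved and washed-then-refed cells at the same medium pH.

Third, we will characterise each arm by luciferase ATP, calibrated pHluorin pH and cell volume. Datasets with unknown delivery will be excluded.

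Fourth, from one-minute movies taken at 0.5-second intervals, we will fit K as the slope of the ensemble mean square displacement over the first ten lags. Slowing will be 1 − K(treated)/K(untreated).

Fifth, we will titrate potassium sorbate to each arm's cytosolic pH. In pH 5.0 medium, 2 mM should give about 6.4 and 8 mM about 5.9. We will test shrinkage with 0.4–0.8 M NaCl, which barely alters ATP or pH.

Finally, we will simulate each delivery separately, using the washed arm as the closer match to starvation's ATP level. If a matched control reproduces its slowing, we will describe the predicted delay as an effect of treatment, without attributing it to ATP. The pH explanation is correlative and the expected chromatin effect rests on a single locus, so our own paired measurements will supply the model's inputs.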